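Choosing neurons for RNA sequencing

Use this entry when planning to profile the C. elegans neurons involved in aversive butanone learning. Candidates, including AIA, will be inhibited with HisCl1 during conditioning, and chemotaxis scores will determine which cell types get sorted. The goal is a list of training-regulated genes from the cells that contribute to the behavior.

1. Retain AIA even if its restricted line learns normally. Such lines can miss its contribution, and unsorted cells yield no candidate genes.
2. Run gcy-28d::HisCl1 with no-odor and no-histamine controls. Histamine nearly abolishes learning in this line, but acts on several neuron types.
3. Subtract AIA by expressing sense and antisense HisCl1 RNA from the long ins-1 promoter. Target coexpressed GFP similarly, because knockdown can spread.
4. Repeat conditioning with histamine. Recovered learning implicates AIA, so when it returns, put AIA on the sorting schedule.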